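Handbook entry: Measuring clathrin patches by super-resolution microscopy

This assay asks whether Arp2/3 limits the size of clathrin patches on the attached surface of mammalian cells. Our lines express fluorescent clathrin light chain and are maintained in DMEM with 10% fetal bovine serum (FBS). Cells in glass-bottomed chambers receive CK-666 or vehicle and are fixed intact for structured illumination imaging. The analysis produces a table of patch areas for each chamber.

Do not add the drug straight to maintenance medium. Much branched actin survives CK-666 in 2–10% serum, so any microscope will underestimate what Arp2/3 contributes.

1. Seed companion coverslips for every condition. Structured illumination cannot resolve individual actin branches, so inhibition needs checking by electron microscopy.
2. Once cells attach, change to DMEM with 0.1% FBS for about 18 hours. Reducing serum is the step that matters most.
3. Apply 200 µM CK-666 in L-15 with 0.1% FBS for 4 hours at 37°C. Omit added CO₂, since L-15 is buffered for air.
4. Take vehicle chambers through identical media with 0.2% DMSO, and leave another set in 10% FBS. Starvation modestly enlarges flat lattices, so the starved vehicle set is the baseline.
5. Fix the chambers without a warm rinse in growth medium, which can restore branches within 30 seconds.
6. Move companions quickly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin to preserve actin. Unroof by sonicating for one second, fix immediately in 2% glutaraldehyde and prepare platinum replicas.
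7. Score the fraction of lattices touching branched actin in each condition, because a changed cell edge does not prove inhibition at lattices. Controls should keep their networks, while most treated lattices should lack them. Unbranched filaments will remain. If branches are still common, unchanged patch areas are inconclusive.
8. Compare fluorescent areas, and classify lattices in the replicas as flat, domed or spherical, since area alone does not give shape. Expect more and larger flat lattices.

If cells detach, skip overnight starvation and try 100 µM for 4 hours in 0.1% FBS. If they need serum throughout, report inhibition as partial. The serum evidence is qualitative and the times are not proven minimums, so repeat step 7 for each new line.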